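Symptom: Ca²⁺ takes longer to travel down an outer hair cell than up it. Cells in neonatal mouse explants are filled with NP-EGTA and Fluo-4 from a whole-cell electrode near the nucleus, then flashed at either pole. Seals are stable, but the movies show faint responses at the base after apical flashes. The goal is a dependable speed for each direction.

Most people first turn up the flash or move the electrode to mid-cell. A stronger flash risks saturating the dye, and repositioning is an untested fix that leaves the electrode in the path being measured.

Likely cause: The electrode dialyzes away native buffers and feeds in unspent cage, which chelates Ca²⁺. The resulting sink probably weakens signals moving toward it. Speeds may drop to roughly a third, with a spurious directional difference of about twofold.

Remedy: Give up control of concentrations and measure in intact cells loaded with AM esters.

1. Dissolve NP-EGTA AM and Fluo-4 AM in DMSO at 4 mM each.
2. Freshly dilute both to 20 µM in DMEM containing 250 µM sulfinpyrazone, which helps cells retain dye.
3. Load for 40 minutes at 37°C, give three L-15 rinses, and image at once at room temperature. Use confocal optics if neighboring cells add background.
4. Without patching, flash one pole with a roughly 5 µm UV spot for about 5 ms. Extend the pulse only enough to detect a response at the other pole. Sample both directions.
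5. Using each pixel's preflash mean as F₀, map (F − F₀)/F₀ over axial position and time. Fit distance against half-rise time and read the speed from the slope.

Checks: Compare responses of similar size from one loading batch, since uptake is unknown. Plateaus that lengthen as responses grow suggest saturation, so reduce the flash. A delayed peak away from the spot points to store release rather than diffusion alone.

Limits: Support for this diagnosis is modest and comes from young rodent tissue. Test it by seeing whether your asymmetry shrinks in unpatched cells, allowing that a small one may be real. Esters contribute some buffering, and isolated adult cells may need milder loading. When electrical data are essential, use perforated patch on ester-loaded cells.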